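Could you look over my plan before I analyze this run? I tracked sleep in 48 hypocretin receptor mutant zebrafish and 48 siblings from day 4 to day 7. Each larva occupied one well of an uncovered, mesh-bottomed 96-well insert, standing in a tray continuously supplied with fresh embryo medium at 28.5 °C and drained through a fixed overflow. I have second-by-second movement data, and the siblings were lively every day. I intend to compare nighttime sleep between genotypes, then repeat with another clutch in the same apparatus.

Your plan is sound. The thing I check in any uncovered recording this long is whether each larva sits in its own isolated volume of water. If it does, salts build up as water evaporates and drop suddenly at each top-up, a possible reason for the weaker behavior reported in such plates. There I would apply optical adhesive film, which larvae of this age tolerate, and discard data from wells with trapped air.

Your wells connect through mesh to continuously renewed medium. The supply fixes the salt concentration and the overflow fixes the depth, so film would have nothing to correct. Proceed as you intended.

1. Confirm that detected movements agree with daytime and nighttime video.
2. Count each unbroken stretch of inactivity lasting a minute or more as sleep.
3. Total each larva's sleep for each night, and calculate its activity while awake.
4. Compare genotypes, treating successive nights as repeated measurements of the same animal.

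Then run the second clutch uncovered, with the same flow and with genotypes intermixed across the insert.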